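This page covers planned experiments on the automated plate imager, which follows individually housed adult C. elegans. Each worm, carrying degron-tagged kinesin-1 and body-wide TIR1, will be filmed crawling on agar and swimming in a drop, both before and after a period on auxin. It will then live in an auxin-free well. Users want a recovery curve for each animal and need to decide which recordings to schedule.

1. Keep the pulse short, because the motor returns more poorly after longer exposure. At 1 mM K-NAA, 10 hours can allow full crawling recovery while still impairing swimming. Shorter pulses may end before any defect appears.

2. Schedule both recordings for every worm at removal and 24 and 48 hours later. Swimming that looks normal at removal can fail while crawling improves, so never let the software drop an unaffected assay or define removal as the minimum.

3. Image age-matched untreated degron worms and pulsed TIR1-only worms alongside. An animal's own earlier recording cannot account for ageing or auxin toxicity. If controls decline, address those possibilities and leaky degradation first.

4. Blot identically treated siblings at each time, because video cannot show whether the motor is back.

5. Interpret each behaviour separately. Return to control levels shows reversibility, even with incomplete protein recovery. A defect that outlasts the protein's return suggests lasting damage. If a defect persists with low protein, treat it as continued partial depletion and try a shorter pulse or lower dose.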